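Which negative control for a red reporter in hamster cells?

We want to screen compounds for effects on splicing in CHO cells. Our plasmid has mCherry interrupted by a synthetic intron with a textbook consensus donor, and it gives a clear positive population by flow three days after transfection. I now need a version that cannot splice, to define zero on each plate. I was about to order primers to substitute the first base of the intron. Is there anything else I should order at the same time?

Best answer: Order primers that substitute both the first and second intron bases. A single substitution cripples many natural genes, but in a transfected reporter with consensus flanks, expect it to leave a large positive population, possibly near the parent's. The flanks probably keep U1 paired with the donor, and with many plasmid copies, even inefficient splicing can carry a cell over your gate. Your zero could end up close to your maximum.

Darkness takes two hits. Changing both donor bases is simplest. You can also combine one donor change with an altered flank, meaning the last exon base or intron positions three to six. Bear in mind that an exon change may alter the protein.

Clone a few double mutants and transfect each alongside the parent, including a transfection marker of another color in every well. Add a marker-only well, gate all samples identically, and keep a mutant whose red signal matches that background. Record intensity too, because percent positive can saturate.

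This rule rests on one intron in human and mouse cells, so run that check in CHO before screening.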